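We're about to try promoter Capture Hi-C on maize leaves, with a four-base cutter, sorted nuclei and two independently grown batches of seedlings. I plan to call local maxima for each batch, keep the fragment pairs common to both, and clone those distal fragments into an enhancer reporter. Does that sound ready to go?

You are relying twice on the precise location of a maximum, first to confirm it and then to choose what to clone. The top of a curve drawn through sparse counts is unstable, even when the hill beneath it is real. Your two batches may thus share a contact yet nominate different fragments. You would lose good candidates, and a surviving fragment might still lie beside the enhancer.

This can happen between good promoter Capture Hi-C replicates, where the local-maximum caller ChiCMaxima may give under 10% exact agreement. Some callers approach 50% without necessarily finding better loops. For maize it is only a suspicion, especially as labs report mixed results, so test it before ordering primers.

Take each call and record how far away the other batch's nearest call for that promoter lies. An excess of short distances, with shared peaks in overlaid profiles, would support matching within a tolerance. Begin at 20 kb, adjust to your distribution, and report exact agreement alongside. Because such a window cannot pinpoint an enhancer, use accessible chromatin within each supported region to choose several pieces for the reporter.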